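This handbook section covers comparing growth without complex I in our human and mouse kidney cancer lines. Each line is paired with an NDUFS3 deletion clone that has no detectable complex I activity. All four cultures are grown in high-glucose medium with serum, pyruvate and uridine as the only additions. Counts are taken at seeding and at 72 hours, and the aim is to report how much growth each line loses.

1. Proceed directly to the counts. Comparisons using inhibitors need a respiratory titration in each line, because one dose can block one model fully and another only partly. Here deletion has removed the activity in both, so there is no dose to adjust.
2. Divide final by starting counts to obtain fold growth, which accounts for seeding differences.
3. Report 100 × (1 − knockout fold growth / parental fold growth), so that each clone is judged against its own background.
4. Repeat with independent cultures to estimate variability.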